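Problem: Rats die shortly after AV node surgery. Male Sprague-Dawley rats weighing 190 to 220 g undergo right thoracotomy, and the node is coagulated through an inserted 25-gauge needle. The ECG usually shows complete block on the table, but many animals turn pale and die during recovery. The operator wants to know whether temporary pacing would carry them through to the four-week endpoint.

Blaming the slow rhythm overlooks probable hemorrhage, which pacing cannot fix. A powered needle adheres to muscle and rips it when removed. Check the chest for blood.

Durable block needs no puncture. Lay a smooth, rounded 0.8 mm wire tip on the myocardium between the aortic root fat pad and the aorta, and coagulate at 20 W for 5 seconds. Avoid 2 mm tips, which usually contact the aorta and kill. Results vary among laboratories, so verify the fix by counting four-week block among all rats operated on.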